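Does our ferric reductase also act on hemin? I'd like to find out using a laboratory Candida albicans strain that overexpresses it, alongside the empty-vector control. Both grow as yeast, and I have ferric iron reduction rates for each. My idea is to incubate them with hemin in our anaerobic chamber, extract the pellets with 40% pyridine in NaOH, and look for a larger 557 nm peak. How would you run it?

I would extract with 10% pyridine. Your proposed 40% makes the ferrous peak grow with time, so a larger peak might reflect sample handling instead of your enzyme. With 10%, it changes little.

Make 10% and 40% pyridine in 0.2 M NaOH that day, with no ferricyanide, and deoxygenate for 1–2 hours. In the chamber, incubate 5–10 OD600 units of washed cells per tube with 5 µM hemin in 500 µL degassed phosphate-buffered saline at 30 °C. Harvest tubes over several hours, starting at zero.

Give each pellet 600 µL of 10% reagent for 1–2 minutes and spin hard. To 500 µL supernatant, add 125 µL buffer and 375 µL of 40% reagent. Seal 900 µL in a cuvette, scan 500–600 nm four times within 15 minutes, and rescan after adding 10 µL of 0.5 M dithionite in 0.5 M NaOH.

Plot 100 × corrected A557 before dithionite / corrected A557 after against incubation time. Take a reproducibly steeper slope than the control's as evidence that the enzyme promotes hemin reduction.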